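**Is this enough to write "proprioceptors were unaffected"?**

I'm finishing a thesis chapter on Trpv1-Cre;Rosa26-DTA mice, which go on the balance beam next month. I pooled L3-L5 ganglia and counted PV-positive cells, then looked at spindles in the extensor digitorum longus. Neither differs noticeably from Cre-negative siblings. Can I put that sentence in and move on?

**Best answer:** That sentence would clear a population you have hardly sampled. Back and limb proprioceptors express different genes, and some back ones switch on Trpv1 in the embryo, triggering your Cre. They could die with little change in lumbar totals and none in leg spindles.

Add three sibling comparisons. Count PV/Runx3 cells in T6-T9 ganglia, unpooled with lumbar ones. Count innervated erector spinae spindles (VGLUT1/neurofilament) as absolute numbers in matched regions. Count VGLUT1 boutons on ChAT-positive median motor column neurons, which drive back muscles. Until then, restrict your claim to hindlimb proprioceptors.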